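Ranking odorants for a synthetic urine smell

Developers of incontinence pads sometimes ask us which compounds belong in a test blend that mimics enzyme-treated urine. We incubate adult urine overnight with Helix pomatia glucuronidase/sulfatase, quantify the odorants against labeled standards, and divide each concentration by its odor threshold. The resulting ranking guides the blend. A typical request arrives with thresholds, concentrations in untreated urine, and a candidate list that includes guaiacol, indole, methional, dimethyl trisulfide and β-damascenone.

The usual approach is to increase the standards only for compounds with an obvious route to conjugation. However, the last three candidates can rise ten- to thirtyfold too, so their ranks would depend on extrapolated concentrations.

1. Assign every candidate a treatment factor, because structure predicts release poorly. Start near 10 for methional, 15 for dimethyl trisulfide, 30 for damascenone and 600 for indole and guaiacol.
2. Make a separate mixture for digests. Multiply untreated µg/L by mL of urine and by the factor to get nanograms of each standard, which should roughly match the analyte.
3. Add it after incubation (pH 5, 37 °C, 15 hours), since the factors assume that timing.
4. Try several individual urines and move the spikes toward 1:1. The factors have thin support, especially for damascenone.
5. Rank only results with analyte-to-standard ratios between 1:5 and 5:1. Rerun the rest with new spikes, because concentration errors pass directly into the blend.
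6. Describe the extra methional, trisulfide and damascenone as released or formed by treatment, since their sources are unknown.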